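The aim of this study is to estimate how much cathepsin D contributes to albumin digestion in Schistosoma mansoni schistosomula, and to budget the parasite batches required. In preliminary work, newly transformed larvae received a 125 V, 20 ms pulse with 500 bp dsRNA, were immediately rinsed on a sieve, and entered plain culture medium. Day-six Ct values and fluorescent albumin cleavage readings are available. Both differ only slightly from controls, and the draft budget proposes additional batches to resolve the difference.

**Status of existing data.** The preliminary readings will not determine the budget or the enzyme's contribution. Sieving ended dsRNA exposure, and at this age sustained soaking drives most silencing, probably through early ingestion. A pulse followed by rinsing should reduce a gut transcript by no more than about 15%, and even a tegument transcript by only half. Soaking ordinarily achieves over 75% for either, and 40–75% elsewhere. Unchanged digestion says little while the enzyme remains.

**Revised exposure.** A new pilot will omit electroporation. Approximately 400 larvae will remain for six days in 1 ml of Basch Medium 169 containing 5% serum and 30 µg/ml dsRNA. RPMI is excluded because survival is poor. Concentrations above 90 µg/ml are excluded because they risk toxicity without expected benefit.

**Local verification.** Support for this choice comes from a single laboratory, and reports from others are inconsistent. The pilot will therefore also include larvae pulsed then soaked, pulsed then rinsed, and pulsed before dsRNA addition. Every condition will have a matching irrelevant dsRNA, and the rinsed condition will isolate the pulse's effect. Any switch to siRNA, later stages or different electrical settings will require fresh verification.

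**Measurements.** Primers will bind outside the dsRNA fragment to avoid amplifying carried-over template. Untargeted transcripts will be used to assess specificity, and cathepsin D activity will be measured regardless of how the larvae look.

**Batch numbers.** Pilot knockdown k will be expressed as d = −log2(1 − k) cycles. With s denoting the standard deviation of paired ΔCt differences, roughly 8(s/d)² + 2 independent batches give 80% power at two-sided 5% significance. Assuming s = 0.5, improving knockdown from 15% to 75% cuts the requirement from almost forty to three or four. The calculation will be repeated using the albumin assay's own variability and smallest worthwhile difference, and the larger number will be budgeted.

**Interpretation.** Paired differences in albumin cleavage will be attributed to cathepsin D only once both its transcript and its activity have demonstrably fallen.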